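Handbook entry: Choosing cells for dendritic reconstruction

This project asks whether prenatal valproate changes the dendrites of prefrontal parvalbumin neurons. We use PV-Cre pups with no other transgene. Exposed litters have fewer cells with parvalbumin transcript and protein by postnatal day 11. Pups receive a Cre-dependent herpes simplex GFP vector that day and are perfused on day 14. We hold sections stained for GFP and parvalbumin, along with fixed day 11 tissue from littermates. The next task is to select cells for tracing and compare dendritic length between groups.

Sample from all GFP-positive neurons, including those without parvalbumin. A neuron that recently lost detectable marker can still hold enough Cre to recombine the vector. Tracing only double-positive cells could exclude the most affected neurons and hide a real dendritic change.

1. Measure the fraction of Cre-positive cells expressing parvalbumin in day 11 controls. This shows how much mismatch the driver gives without treatment.

2. Stain day 11 tissue from both groups for Cre protein with parvalbumin protein, and separately with its transcript. For each pup, divide Cre-positive, marker-negative cells by all Cre-positive cells. This is the deciding step, because a higher fraction after valproate, with stable total Cre counts, indicates that affected cells were accessible at injection.

3. Keep the fast vector for further cohorts. It labels within about three days, whereas AAV usually takes weeks to peak.

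4. Count every labeled neuron, then classify it by parvalbumin, GABA and VGLUT1. The label identifies transduced cells with sufficient Cre between days 11 and 14. It cannot date an individual cell's marker loss.

5. Inject Cre-negative pups to measure leak. Check apoptosis and total neuron counts too, since death also lowers marker counts.

6. Subtract the control count of labeled, marker-negative cells from the exposed count. Divide by labeling efficiency, the fraction of Cre-positive cells carrying GFP. Compare this with the fall in parvalbumin cells in the same region, because a shortfall suggests that some affected cells escaped labeling.

7. Trace a random sample of labeled neurons. Report dendritic length per animal, both overall and by marker status.

Evidence for Cre retention comes from small groups of neonatal mice, and its duration is unknown. If step 2 shows that Cre has disappeared too, inject earlier or use a permanent lineage label.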